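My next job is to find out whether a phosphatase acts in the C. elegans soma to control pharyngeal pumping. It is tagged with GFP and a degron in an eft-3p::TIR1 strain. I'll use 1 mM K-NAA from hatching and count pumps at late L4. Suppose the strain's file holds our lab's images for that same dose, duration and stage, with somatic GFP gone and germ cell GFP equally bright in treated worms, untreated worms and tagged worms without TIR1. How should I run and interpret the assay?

The first thing to settle is whether a pumping defect could be assigned to the soma. During long auxin treatments, eft-3p::TIR1 can strip a tagged protein from the germ line as well, and then its phenotype doesn't locate the protein's action. Results differ between labs, so the check has to be made in one's own strain and conditions.

The images in the file are that check. They cover this target, dose, duration and stage, and the germline signal is bright and preserved. The worms without TIR1 also show that the driver hasn't lowered the germline baseline. I can use this driver alone.

1. I'll prepare 1 mM K-NAA plates and matching control plates, seeded from the same bacterial culture because food affects pumping.

2. I'll synchronize the driver strain and the tagged strain lacking TIR1, and put each on both kinds of plate from hatching. The second strain will tell me whether auxin alone changes pumping.

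3. I'll keep all four groups at one temperature and pick late L4 animals by vulval shape, so that a developmental delay isn't mistaken for a pumping defect.

4. I'll glance at somatic GFP in a few siblings to confirm that this batch of plates worked.

5. I'll code the plates, film worms on food for a fixed interval and count pumps in slowed playback.

6. I'll repeat this on separate days. For each day, I'll calculate the treated rate minus the untreated rate in the driver strain, then subtract the same difference in the strain without TIR1.

7. I'll present the effect and its uncertainty beside the germ cell measurement, so readers can see the basis for the tissue claim.

If pumping changes reproducibly, I'll conclude that the phosphatase acts in the soma, without naming a particular somatic tissue. I'm going ahead with the strain I have.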